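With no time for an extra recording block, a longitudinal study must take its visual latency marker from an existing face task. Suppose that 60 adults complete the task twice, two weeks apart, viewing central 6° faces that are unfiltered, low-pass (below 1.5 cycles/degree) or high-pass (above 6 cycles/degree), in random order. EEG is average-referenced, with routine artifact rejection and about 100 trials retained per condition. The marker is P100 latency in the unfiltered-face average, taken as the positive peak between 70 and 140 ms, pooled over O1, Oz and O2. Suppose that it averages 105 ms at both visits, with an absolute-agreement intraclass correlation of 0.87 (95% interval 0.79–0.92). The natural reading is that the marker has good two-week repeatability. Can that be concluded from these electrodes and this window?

A repeatable marker would give each participant nearly the same latency at both visits, as these figures suggest. The issue is whether a poor measurement could produce them too.

The matching means are weak evidence alone, since peaks picked at random between 70 and 140 ms would also average 105 ms. Random picks would not agree within individuals, however, and the intraclass correlation is 0.87. Because it measures absolute agreement, it also penalizes any systematic shift between visits.

A more serious possibility is that the procedure consistently selects the wrong feature. Fine spatial detail can evoke an early negativity near the occipital midline and delay or obscure the positive peak, which would be a concern for the high-pass faces, though labs report mixed results on this effect. The marker, though, comes only from unfiltered faces, which retain the coarse contrast that drives a strong P100. Central presentation suits a symmetric pool of O1, Oz and O2, and the N170 is later and of opposite polarity. Repeated picks at a window boundary could also inflate agreement, but the boundaries lie 35 ms either side of the mean, roughly three or more standard deviations for a plausible adult spread of about 10 ms. The window therefore has ample room for this response.

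Borrowing the task introduces no evident bias either. Random ordering prevents the filtered faces from giving each participant a consistent, distinctive adaptation history, and a fixed display delay would shift all latencies without raising the correlation. Whatever noise remains after averaging about 100 trials is already counted in the estimate, and with 60 adults even the lower confidence limit of 0.79 falls within the range conventionally called good.

The natural reading holds. These electrodes and this window support good two-week repeatability of unfiltered-face P100 latency in this task and population, and the study can use the marker as planned.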